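A hasty reader, seeing little difference between mirror gazing and watching a nature video, might decide that mirrors hardly induce detachment. Yet watching the video alone in dim light raises detachment too, possibly through passive immersion. The small gap separates two active conditions.

Likewise, the inhibitor IPA-3 has a supposedly inactive counterpart that, in some leukaemia lines, kills more cells than IPA-3 does. Nobody knows why. Subtracting those deaths as background would erase the inhibitor's killing altogether.

Both comparators produce the very outcome under study, so the treatment is undervalued. Apply this to a case in microbial storage.

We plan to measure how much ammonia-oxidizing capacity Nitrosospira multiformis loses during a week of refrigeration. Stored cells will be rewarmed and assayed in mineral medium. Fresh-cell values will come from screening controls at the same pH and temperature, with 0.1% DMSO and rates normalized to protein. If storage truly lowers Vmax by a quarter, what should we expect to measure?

The fresh cells correspond to the video group and the counterpart compound, since they too receive something presumed harmless. Any slowing by their solvent will make storage look gentler. If it removes 10% of Vmax, the apparent storage loss is about 17%. If it removes a third, refrigeration appears beneficial.

Both are plausible, because 0.1% DMSO can lower Vmax and Km across roughly that range without affecting growth, and N. multiformis appears more sensitive than Nitrosomonas europaea. The mechanism is unknown and the evidence across laboratories is mixed, so no single figure can be predicted. Before storage, run full curves on about four cultures, each with and without DMSO. Use the paired ratios to check the solvent, and the solvent-free curves to calculate the storage loss.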